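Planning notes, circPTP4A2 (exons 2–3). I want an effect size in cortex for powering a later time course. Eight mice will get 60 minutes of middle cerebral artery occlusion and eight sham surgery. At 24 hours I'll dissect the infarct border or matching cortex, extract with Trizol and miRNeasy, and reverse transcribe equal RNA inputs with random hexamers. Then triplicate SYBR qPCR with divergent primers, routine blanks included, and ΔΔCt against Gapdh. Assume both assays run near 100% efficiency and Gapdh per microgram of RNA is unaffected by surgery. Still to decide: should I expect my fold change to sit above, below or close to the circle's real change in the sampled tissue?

A fold change is distorted only by errors that fail to divide out between groups. Reverse transcriptase can travel repeatedly around a small circle, producing several junction copies per molecule. This inflates apparent abundance, but the same circle is copied under the same conditions in both groups, so the factor should cancel.

An additive background would not cancel, and carried-over genomic DNA could supply one. However, divergent primers face away from each other on the gene and on ordinary processed pseudogenes, so a product requires mispriming or a tandem duplication. Phase separation and column purification also leave little DNA. As a rough illustration, background equal to 10% of the true sham signal would turn a threefold rise into 2.8-fold, and the actual background is probably smaller. Template switching on linear Ptp4a2 RNA could likewise mimic a junction, but should be rare beside a readily detected circle. A single melt peak and a sequenced product would confirm the expected amplicon.

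With efficient assays and stable Gapdh, the measured fold change should sit close to the circle's real change per unit of RNA in the sampled tissue. It is a reasonable 24-hour effect size for powering the time course, using the between-mouse spread of ΔCt.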